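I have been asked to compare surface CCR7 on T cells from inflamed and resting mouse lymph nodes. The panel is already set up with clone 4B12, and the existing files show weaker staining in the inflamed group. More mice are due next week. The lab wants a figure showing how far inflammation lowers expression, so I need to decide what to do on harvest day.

I can't equate dimness with receptor loss, because inflamed nodes may hold more CCL19, which hinders 4B12 binding while it occupies CCR7. I'll split every animal's cells, keeping them cold. Half get ice-cold 0.2 M acetic acid with 0.5 M NaCl to strip ligand, and half get a mock wash. Then I'll neutralize immediately, wash twice and stain. If inflamed samples rise to match stripped controls, masking is likely. Reports are mixed, so I'll first try 15–60 seconds on cells loaded with CCL19 on ice, choosing the shortest exposure that restores staining without damage.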